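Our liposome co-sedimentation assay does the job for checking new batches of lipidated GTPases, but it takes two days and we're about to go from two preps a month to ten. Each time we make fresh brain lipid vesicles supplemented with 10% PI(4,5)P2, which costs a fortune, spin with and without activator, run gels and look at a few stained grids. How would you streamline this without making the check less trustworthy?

I'd keep the spin assay, but shrink it, use frozen lipid aliquots and test five preps together every fortnight against a reference protein. That should take one day per run.

1. Prepare lipid in bulk. Hydrate one lot, freeze single-use aliquots under argon at −80 °C and extrude on the day, since thawing changes vesicle size.
2. Test whether you need so much PI(4,5)P2. Compare 0, 2, 5 and 10% once for each GTPase. Brain extract is already anionic and often suffices for lipidated proteins, so use the cheapest mix that preserves the activation response.
3. Scale down to 25 µL, starting with 2 µM protein and 0.5 mg/mL lipid. Preclear the protein, incubate for 15 minutes and spin at about 100,000 g for 20 minutes.
4. Run three tubes per prep: liposomes alone, activator alone and both. The activator-only tube stops aggregation or polymerisation from passing as binding.
5. Include a frozen aliquot of a known good prep every time. If that fails too, suspect the vesicles or reagents.
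6. Load equal fractions of pellet and supernatant on precast gels, use a rapid stain and record the percentage pelleted.
7. Reserve grids for new constructs, borderline results and preps destined for structural work.

Before switching, run both versions on three or four batches, plus unlipidated protein and a 50:50 mixture with good protein. The mixture tells you whether you can catch a mediocre prep. Set pass limits from the scatter of your reference replicates, and send anything outside them through the full assay.

If you have easy access to intact mass spectrometry, add it as a direct check of lipidation. Should gels become the bottleneck, measure protein loss from the supernatant in a plate assay with matched blanks, though you will no longer see degradation. Freeze a few small test aliquots with every prep, so that you check material with the same freezing history as the stock you'll use.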